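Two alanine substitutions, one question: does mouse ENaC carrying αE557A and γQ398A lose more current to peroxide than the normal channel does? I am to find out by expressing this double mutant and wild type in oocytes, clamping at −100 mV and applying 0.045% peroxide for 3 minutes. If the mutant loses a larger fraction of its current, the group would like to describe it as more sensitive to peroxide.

A double mutant, ENaC and peroxide together remind me of a trap in crosslinking work. In oocytes, one engineered cysteine can make this channel lose substantially more current to peroxide, and DTT does not bring it back. Someone comparing a cysteine pair with wild type alone can then report a bond that never formed. That is why such experiments need both single mutants, and brief copper when either shows the extra loss.

But both of my substitutions are alanines. I am adding no cysteine, so there is no engineered cysteine to cause that effect by any mechanism. Nor am I inferring a link between the positions. The claim is simply that one construct is more sensitive than another, and wild type is the right reference for it.

I will record a stable baseline, apply peroxide, wash for 1 minute and finish with 10 µM amiloride. For each oocyte I will divide the amiloride-sensitive current after treatment by that before. If the mutant's ratios are reliably lower than wild type's, I will report it as more sensitive to peroxide.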